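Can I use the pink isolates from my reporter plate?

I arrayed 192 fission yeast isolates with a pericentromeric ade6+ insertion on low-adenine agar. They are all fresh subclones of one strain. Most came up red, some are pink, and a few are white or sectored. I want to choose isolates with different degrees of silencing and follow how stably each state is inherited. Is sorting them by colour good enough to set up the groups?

Yes, colour is the usual readout for this, and it suits your experiment.

The time to distrust pink is when you are comparing many different gene deletions. Some of those may alter pigmentation while leaving silencing intact, and growth without adenine gives a better shortlist. Your isolates are fresh subclones of a single strain, so there is no assortment of deletions to affect the pigment. On the same medium, their colour differences should mainly reflect the expression state of the reporter.

Choose several red, pink and white isolates, comparing colonies of similar size and age. Spread cells from each on low adenine at a density that gives well-separated colonies. Count the red, pink, white and sectored progeny, then repeat after a known number of generations in adenine-supplemented medium. Keep adenine available throughout, because withholding it would favour cells expressing the reporter and distort the inheritance you want to measure.

If an isolate stays white and never gives red progeny, check it for a spontaneous mutation or rearrangement before calling it a stable epigenetic state.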